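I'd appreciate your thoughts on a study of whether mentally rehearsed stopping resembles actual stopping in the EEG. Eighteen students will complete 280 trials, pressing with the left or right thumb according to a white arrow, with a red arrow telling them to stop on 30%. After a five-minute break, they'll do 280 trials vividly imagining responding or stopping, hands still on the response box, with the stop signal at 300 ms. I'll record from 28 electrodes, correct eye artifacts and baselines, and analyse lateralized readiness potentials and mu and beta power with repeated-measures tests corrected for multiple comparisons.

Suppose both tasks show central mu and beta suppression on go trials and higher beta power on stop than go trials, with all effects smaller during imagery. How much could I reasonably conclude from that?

The response box does more than record presses. After 280 real trials, its touch may prompt slight thumb contractions during imagery, too weak to close a switch. These could contribute to mu and beta suppression, and neither eye correction nor baselining would remove them. To explain the whole result, however, imagery itself would have to contribute almost nothing. Motor imagery ordinarily suppresses these rhythms even with quiet muscles, so that is unlikely. Thumb electromyography would be needed to claim that the effects were entirely free of movement.

The red arrow also has a second role as an infrequent, salient event. It could raise beta by capturing attention or simply cutting imagery short, leaving less suppression than on go trials. That contribution could be as large as the observed difference. It leaves the resemblance intact, since real stop trials share these features, but limits any claim about active inhibition.

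Finally, imagery always comes second and uses a fixed 300 ms delay. Five minutes is ample for movement-related beta rebound to subside, but fatigue, practice and uncertain timing of imagined responses could alter amplitudes. Smaller effects are expected in imagery anyway, so the direction is credible, although the ratio is not a measure of inhibitory strength.

The reasonable conclusion is that imagined responding and stopping produce a qualitatively similar, weaker pattern of sensorimotor activity, with the stop cue interrupting or reversing beta suppression in both tasks. This supports partly shared motor processes. It does not establish identical generators, the same inhibitory circuit, or any benefit of rehearsal for actual stopping.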